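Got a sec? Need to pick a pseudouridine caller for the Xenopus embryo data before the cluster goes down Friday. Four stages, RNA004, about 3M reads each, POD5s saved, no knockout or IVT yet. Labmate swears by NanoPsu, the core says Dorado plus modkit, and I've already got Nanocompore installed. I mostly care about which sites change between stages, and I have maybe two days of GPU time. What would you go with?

I'd go with Dorado plus modkit. It supports RNA004 and gives per-site percentages without a control sample. NanoPsu was built on the older RNA002 chemistry and relies on errors such as U-to-C miscalls, which are often weak on RNA004, so I wouldn't trust it here or require those mismatches to confirm a hit. Their strength varies, so check at a few known sites. Nanocompore compares conditions, but needs signal alignment, an RNA004-compatible setup and ideally replicates, and it won't tell you which modification changed.

Spend the GPU time on basecalling, since modkit only needs CPUs. Download the models now and time about 50,000 reads with sup plus its matching pseudouridine model. If 12 million reads would fit in about 36 hours, go ahead. Otherwise use hac with its pseudouridine model, keeping the version and models identical across stages. Check the test BAM with modkit summary, run one job per stage, and use --resume-from if one dies. Copy the BAMs off before Friday.

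Align with dorado aligner to keep the modification tags, using one transcript per gene. If it's laevis, keep both L and S homeologs and drop ambiguous alignments. Run modkit pileup with the same fixed threshold for every stage (0.8 is a reasonable start), then modkit dmr pair. I'd shortlist sites with at least 30 to 50 reads in both stages and a shift of 15 to 20 percentage points. Expression changes a lot in embryos, so treat low coverage as missing data, never as lost modification.

Having no IVT is tolerable for this question, because sequence-driven false calls should be similar across stages. Do check hits for SNPs, especially if the stages came from different clutches. With one sample per stage, these are candidates, so follow up with another clutch and an IVT from pooled cDNA to subtract each 9-mer's false-positive rate, or BID-seq for independent support at your top sites. Nanocompore becomes a useful second opinion once you have those replicates.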